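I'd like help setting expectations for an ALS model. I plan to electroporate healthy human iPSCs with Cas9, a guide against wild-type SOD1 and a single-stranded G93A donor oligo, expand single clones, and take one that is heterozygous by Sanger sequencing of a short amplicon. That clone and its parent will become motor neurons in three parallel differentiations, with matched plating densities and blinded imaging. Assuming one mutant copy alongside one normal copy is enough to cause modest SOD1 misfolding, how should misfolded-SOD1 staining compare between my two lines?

Cas9 cuts SOD1, and repair from the oligo writes G93A into one allele. Sanger sequencing then reads whichever alleles your primers can amplify. Could a short amplicon conceal the wrong gene dosage? A large deletion or loss of heterozygosity removes one allele from the trace, making the clone look homozygous, so you would not have picked it. Clean, roughly equal peaks at the edited base show that both sequences are present. An extra copy is possible but uncommon, and would usually skew those peaks while still leaving mutant protein expressed. Your clone is very likely the heterozygote it appears to be.

On your assumption, the G93A motor neurons should show modestly higher misfolded-SOD1 staining than the parent, which should sit near background. Expect overlapping single-cell intensities with a shifted average, rather than the striking aggregates associated with heavy overexpression. Compare the lines within each differentiation and treat the three differentiations as your replicates. The size of the gap may vary, but it should generally favour the edited line.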